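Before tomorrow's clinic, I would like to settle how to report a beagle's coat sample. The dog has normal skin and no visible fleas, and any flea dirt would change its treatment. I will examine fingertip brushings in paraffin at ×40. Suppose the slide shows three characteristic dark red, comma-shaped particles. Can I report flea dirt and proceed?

Yes. Extra testing matters when a dog's brushing gives a negative slide, because wet blotting paper reads positive more often than microscopy in lightly contaminated samples. In your case, the slide would already show characteristic dirt. Paper adds nothing at that point, even with so few particles: a halo would merely agree, and a blank paper would not cancel what you had seen. Read the mount as usual and, if those particles are there, report flea dirt and treat the beagle accordingly.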